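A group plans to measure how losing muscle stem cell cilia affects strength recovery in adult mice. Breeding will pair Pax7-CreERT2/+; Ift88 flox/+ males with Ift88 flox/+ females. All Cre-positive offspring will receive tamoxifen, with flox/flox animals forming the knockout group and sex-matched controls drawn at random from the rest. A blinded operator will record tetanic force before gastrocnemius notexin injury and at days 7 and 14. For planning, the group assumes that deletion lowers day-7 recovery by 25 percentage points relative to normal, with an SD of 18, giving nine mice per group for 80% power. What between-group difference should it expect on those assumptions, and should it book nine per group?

With both parents flox/+, the Cre-positive offspring should be one quarter flox/flox, one half flox/+ and one quarter +/+. Once the knockouts are set aside, two thirds of the remaining animals are heterozygous. All receive tamoxifen, so about six of nine randomly chosen controls would lose one Ift88 copy in their muscle stem cells. The assumed 25-point deficit, however, is relative to normal mice.

Does losing one copy matter? It may leave enough IFT88 for fully functional cilia, in which case the expected difference remains 25 points. But nothing supplied establishes that for stem cells responding to injury. The expected difference is really 25 minus two thirds of whatever deficit the heterozygotes have. If I take an intermediate deficit of 12.5 points purely as an illustration, the control mean falls by about 8.3 and the difference shrinks to about 16.7. With an SD near 18, nine per group would then give roughly 45% power, and restoring 80% would take about twenty per group. Mixing genotypes would also add a little variance.

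The other obvious concerns are already covered. Both groups carry the Pax7 driver and receive tamoxifen, so neither factor separates them. Sex matching, blinding and preinjury force measurements address other sources of bias, but none can recover a contrast diluted by partly affected controls. Nor would comparing roughly six heterozygotes with three wild types be sensitive enough to show that pooling them is harmless.

Fortunately, the cross produces Cre-positive +/+ animals as often as Cre-positive knockouts. The litters needed for nine knockouts should therefore supply about nine true normal controls, and the genotyping is being done anyway. Choosing those animals costs far less than doubling the experiment or investigating gene dosage first.

As designed, the group cannot count on 25 points, and would expect about 17 if the effect were additive. I would restrict controls to sex-matched, tamoxifen-treated Pax7-CreERT2/+; Ift88 +/+ mice and then book nine per group, which restores the assumed 25-point difference and approximately 80% power.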